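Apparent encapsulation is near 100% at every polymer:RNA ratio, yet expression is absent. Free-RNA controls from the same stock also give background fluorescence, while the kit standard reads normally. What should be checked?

Check the RNA stock first, because there is probably little or no intact RNA going into your formulations. The encapsulation figure is meaningless for now, since missing RNA gives the same low signal as fully bound RNA. The normal standard largely clears the dye and reader.

The likeliest cause is a stock much weaker than its label, through a dilution error, a lost pellet or an A260 inflated by leftover nucleotides. Next is severe RNase degradation, which can leave A260 looking healthy, although partly degraded RNA would still bind dye. Third is interference from the sample buffer, particularly heparin or SDS, though that alone would not explain the absent expression.

To separate these, run a nominal 200 to 500 ng of stock on a denaturing gel beside a known good RNA, or use a Bioanalyzer. Also assay a fresh stock dilution in clean TE, calculated to fall midway up the curve, and spike kit standard into both your free-RNA control and the formulation buffer alone.

An empty lane or faint band of the right size means too little RNA, so requantify by fluorescence and repurify or remake it. A low smear means degradation, so replace the stock and the water and buffers it touched. A strong band with a normal fresh reading points to your earlier dilution or diluent. If the spike reads low immediately, suspect interference and match the standards to the sample buffer or exchange it. If it fades over time, suspect RNase.

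Before reformulating, transfect the stock and a trusted reporter mRNA with a commercial reagent. If only the trusted RNA expresses despite yours being intact, check capping and the poly(A) tail.

Then repeat the ratio series with verified RNA, including a zero-polymer control carried through every step and a ratio low enough to leave some RNA free. Confirm that heparin releases the bound RNA, using heparin-matched standards, and keep the new stock in single-use aliquots at minus 80 °C.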